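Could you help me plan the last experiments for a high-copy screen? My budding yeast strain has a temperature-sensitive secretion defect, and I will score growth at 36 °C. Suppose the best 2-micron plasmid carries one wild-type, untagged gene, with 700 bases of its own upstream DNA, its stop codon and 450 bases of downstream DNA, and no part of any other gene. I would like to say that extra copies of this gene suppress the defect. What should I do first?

You can use the ordinary confirmation, with the plasmid you describe.

A claim like yours needs extra constructs when the rescuing protein has an altered C-terminus. An insert that ends inside a gene lets translation continue into the vector, and an epitope tag on a subclone can have the same effect as that accidental tail. For Sgv1 in H3K36R yeast on caffeine, such tails give rescue that the wild-type gene does not.

Your gene lies wholly within the insert and has no tag. Translation ends at its own stop codon, hundreds of bases before the vector, so the plasmid already supplies the full-length protein that a control would be built to test.

1. Recover the plasmid and transform it into a fresh culture of the mutant. This separates plasmid-dependent rescue from a chromosomal change in the original colony.
2. Transform the same mutant with the matching empty vector. Put empty vector into the wild-type parent as well, to show what full growth looks like.
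3. Grow several independent transformants of each in medium that selects for the plasmid, and adjust them to the same density.
4. Spot tenfold serial dilutions, with all strains together on each plate. Incubate one plate at the permissive temperature and one at 36 °C.
5. Photograph the plates at matched times. Use the permissive plate to check loading, then compare the candidate with empty vector at 36 °C.
6. Record the insert coordinates and vector, and describe the allele as full-length, wild-type and untagged.

There is no need to rebuild the gene or compare different tails. With only one gene in the insert, you also have no neighbors to rule out. If the fresh transformants consistently outgrow the empty-vector control at 36 °C, report the gene as a dosage suppressor.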